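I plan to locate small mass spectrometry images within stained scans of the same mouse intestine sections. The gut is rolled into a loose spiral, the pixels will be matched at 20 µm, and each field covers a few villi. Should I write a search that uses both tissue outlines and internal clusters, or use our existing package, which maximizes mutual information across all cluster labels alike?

Either way, you'll be ranking locations that differ in structure quite apart from how well they match. If structure contributes to the score, it can decide the ranking. Brain waves recorded on a coarse grid show this: the more convoluted ones can appear faster, probably because averaging cancels their local timing gradients.

In your spiral, the extra ingredient is open space between villi and turns. With infrared maps, mutual information rewards tissue clusters for landing on glass, pulling matches toward background even when it is classed separately. I suspect that your ion images would behave likewise, which could place a lipid in the wrong stretch of gut.

I would write the search, using restricted mutual information. Label background in both images, checking your ion-based outline carefully because bare slide can give signal too. Cluster the tissue, then maximize MI + m·log(1−α) + b·log(1 + αm/b). Here b is the fraction that both images call background and m the fraction that only one does, and the last term is dropped when b = 0. Tissue correspondences stay unrestricted, while tissue against background is moderately penalized.

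Start with α = 0.25. As this is a different instrument, test both scores on a few fields whose positions you know from landmarks. The restricted score should recover those positions, with small m, across α from 0.2 to 0.4.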